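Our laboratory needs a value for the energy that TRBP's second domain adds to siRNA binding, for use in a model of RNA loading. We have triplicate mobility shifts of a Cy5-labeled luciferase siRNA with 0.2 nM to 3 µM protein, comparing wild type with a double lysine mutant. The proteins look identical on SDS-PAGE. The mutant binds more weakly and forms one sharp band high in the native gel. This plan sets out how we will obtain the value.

The main risk is that the Kd ratio compares a mutant multimer with a wild-type monomer. Equal chain masses and a sharp band do not exclude this, and slow migration hints at it. Removing lysines also alters charge, so the gel cannot settle the question.

We will therefore begin by measuring complex size on a gel filtration column, using four concentrations of each protein that bracket its half-saturation point. Immunoblots will locate the protein, and separate runs of free siRNA and free protein will serve as references. A peak that gains mass as protein increases will be treated as probable multimerization. Column masses are approximate, so doubtful assignments will be checked by light scattering.

We will also challenge preformed complexes with increasing unlabeled siRNA. A faster complex would suggest that surplus protein is redistributing. Direct release of probe would fit either a 1:1 complex or a stable oligomer.

The model will receive ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] only if subunit counts agree. Failing that, we will record apparent affinities with sizes and seek an estimate from verified monomeric fragments.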